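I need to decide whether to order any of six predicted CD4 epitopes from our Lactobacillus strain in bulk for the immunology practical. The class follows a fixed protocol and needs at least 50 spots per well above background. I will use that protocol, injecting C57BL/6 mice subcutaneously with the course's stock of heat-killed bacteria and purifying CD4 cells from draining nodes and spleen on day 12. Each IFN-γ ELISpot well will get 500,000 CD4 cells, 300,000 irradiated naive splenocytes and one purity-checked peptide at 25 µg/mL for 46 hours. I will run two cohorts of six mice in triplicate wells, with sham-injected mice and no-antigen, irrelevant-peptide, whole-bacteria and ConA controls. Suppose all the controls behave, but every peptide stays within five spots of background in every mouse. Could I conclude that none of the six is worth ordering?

Five spots among 500,000 CD4 cells is a tenth of what the class needs. With twelve immunized mice across two cohorts, all tested in triplicate, I cannot plausibly blame that gap on an unlucky animal or noisy wells. A peptide that reliably gave 50 spots would have shown itself.

Could the assay have missed a usable response? ConA shows that the cells can make IFN-γ. More tellingly, a response to whole bacteria in immunized mice, above that in sham mice, shows that priming worked and that the irradiated splenocytes can present antigen. The peptides have been checked for purity, and 25 µg/mL is a generous concentration for loading class II molecules, so too little material is an unlikely explanation.

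The peptide wells also receive whatever the stocks are dissolved in, which the bacterial wells may not. DMSO can suppress T cells as it approaches one percent, but a typical 10 mg/mL stock would contribute only a quarter of a percent. Residual trifluoroacetate from synthesis would be in the tens of micromolar in buffered medium. Neither is likely to erase nine tenths of a response, and the students would be using peptides prepared the same way.

There are still biological reasons why a real epitope might stay silent. Heat-killed bacteria may prime weakly against individual proteins, the course stock may contain little of the relevant ones, or the responding cells may make another cytokine. An adjuvant, a booster or a different readout might uncover something. However, the class cannot use any of those changes. I am testing its bacterial stock under its fixed protocol, so whatever limits the response in my hands should limit it in theirs. Pursuing those possibilities would cost more mice without changing the purchase.

I would run the experiment as designed and, given that result, confidently order none of the six. My record would say that they fail to give a usable response under the practical's conditions, leaving open whether they are epitopes under others.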